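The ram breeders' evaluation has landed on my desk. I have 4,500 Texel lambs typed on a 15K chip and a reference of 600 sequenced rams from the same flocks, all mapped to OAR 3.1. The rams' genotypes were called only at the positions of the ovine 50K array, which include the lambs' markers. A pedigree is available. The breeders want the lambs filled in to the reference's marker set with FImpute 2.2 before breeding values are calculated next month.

My first priority is making sure that lambs and rams agree on marker positions and allele coding. Chip exports and sequence calls can use different strands, and mismatches would corrupt haplotype matching everywhere.

This software and assembly do remind me of chromosome 10. When imputing to full sequence, FImpute can abandon that chromosome over 70–74 Mb, where a mass of sequence variants sits among very few array markers. For that kind of job I would locate such stretches in advance, remove any that stopped the run, and flag the rest as likely to be inaccurate. But these rams were called only at 50K positions. That means roughly twenty sites per megabase, and the mass of sequence variants never enters my files. I have no reason to cut the interval or screen for excess variants, so every marker that passes normal checks goes in.

The job is therefore the usual one.

1. I'll align alleles between the two sets, resolve or drop strand-ambiguous markers, and compare allele frequencies to catch remaining flips.

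2. I'll apply our normal call-rate and allele-frequency filters, and remove duplicate samples and unmapped markers.

3. I'll check recorded parents by counting opposing homozygotes and correct the pedigree, since FImpute uses family information.

4. I'll write the genotype, pedigree and map files, with marker indices for each panel, and run all 26 autosomes intact.

5. I'll read the logs and confirm that every lamb and retained marker appears in the output.

6. I'll estimate accuracy by holding out a fifth of the rams in turn, masking them to 15K, and correlating their imputed and observed genotypes at the hidden markers.

If those checks are satisfactory, the complete set goes on to the breeding value calculation.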